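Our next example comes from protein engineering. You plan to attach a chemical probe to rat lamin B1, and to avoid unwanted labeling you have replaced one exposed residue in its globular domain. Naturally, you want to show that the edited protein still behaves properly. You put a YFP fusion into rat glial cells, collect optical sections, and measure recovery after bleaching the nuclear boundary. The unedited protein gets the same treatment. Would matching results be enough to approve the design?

Imagine testing the glue on a poster that is also pinned to the wall. It hangs in the right place and it doesn't slide, yet you have learned little about the glue. Here the pin is the farnesyl anchor, and the glue is lamin assembly. Position and mobility can both look right while assembly is faulty.

You pull the pin by substituting serine for the cysteine of the CaaX motif. Do that to the edited and the unedited protein, and keep both anchored versions in the experiment. Use the same cells and similar expression throughout. Expect weaker rims from both unpinned proteins. What matters is whether they differ from each other.

Look at localization at 24 and 48 hours, then measure recovery compartment by compartment, with free YFP showing what unrestricted movement looks like. Divide the fluorescence regained by the fluorescence lost in the bleach to get the mobile fraction. If your edit raises that fraction or leaves more protein in the cytoplasm, reconsider it. Such masking has only narrow support, from flies, so let this experiment tell you whether it applies to yours.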